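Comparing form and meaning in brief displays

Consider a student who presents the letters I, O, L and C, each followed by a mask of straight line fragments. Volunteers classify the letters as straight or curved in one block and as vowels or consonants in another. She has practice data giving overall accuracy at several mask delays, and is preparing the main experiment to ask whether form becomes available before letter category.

A single mask can hide some letters better than others, so seeing nothing carries information. If I and L vanish among the fragments, answering "straight" on apparently empty trials pays off. The vowel judgement splits those letters and gains nothing. Identical settings and pooled calibration can therefore manufacture a head start for form.

For equally frequent categories seen with probabilities a and b, guessing the first on a proportion c of unseen trials adds (c − 0.5)(b − a)/2 to accuracy. A visibility gap of 0.3 can thus supply about seven percentage points.

The student should first pilot present/absent detection, with half the trials blank, a jittered mask and interleaved delays. For every volunteer and letter, she computes d′ = z(hits) − z(false alarms) from the response rates. She then alters individual stroke widths or contrasts and retests until detection at intermediate delays is similar, leaving a possible gain well below her expected effect. Both judgements use those settings.

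Matching has not been tested as a cure, so she should recheck detection during the main experiment.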